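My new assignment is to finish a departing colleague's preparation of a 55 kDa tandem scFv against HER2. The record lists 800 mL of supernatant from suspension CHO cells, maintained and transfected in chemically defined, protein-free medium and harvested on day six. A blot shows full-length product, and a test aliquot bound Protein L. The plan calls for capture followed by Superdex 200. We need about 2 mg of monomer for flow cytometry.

A capture eluate consists of whatever the resin retains from the feed, so its likely contaminants depend on what the cells made and what they grew in. With bovine plasma or serum, Protein L can carry over bovine IgG, albumin–product complexes and a kappa species near 50 kDa that follows the monomer during sizing. That is when an Fc-free product can benefit from flowing through Protein G to subtract IgG.

These cells were kept in chemically defined, protein-free medium throughout. There is no source of those bovine proteins, and Protein G would only cost me time and some product. The existing plan is right, and I will follow it.

1. I will spin and filter the supernatant, check that its pH is near neutral, and save a sample. It can go straight onto the column without precipitation.
2. I will load Protein L equilibrated in PBS and wash until the absorbance returns to baseline. I will hold on to the unbound material until I know that capture worked.
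3. I will elute with acid into tubes containing neutralizing buffer, since lingering at low pH can encourage aggregation.
4. I will exchange into PBS at pH 7.2 and concentrate gently to a volume suited to the sizing column.
5. I will run Superdex 200. Tandem scFvs can form dimers and aggregates in any medium, and those could distort staining through avidity.
6. I will check the fractions on ordinary reducing and nonreducing gels, looking for intact product near 55 kDa and any clipped forms or host proteins. A blot will confirm identity.
7. I will combine the clean monomer fractions, leaving the dimer shoulder behind, and calculate concentration from absorbance at 280 nm and the construct's extinction coefficient.

That will tell me whether I have the 2 mg. After checking staining on HER2-positive and HER2-negative cells, I can aliquot the preparation and hand it over.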